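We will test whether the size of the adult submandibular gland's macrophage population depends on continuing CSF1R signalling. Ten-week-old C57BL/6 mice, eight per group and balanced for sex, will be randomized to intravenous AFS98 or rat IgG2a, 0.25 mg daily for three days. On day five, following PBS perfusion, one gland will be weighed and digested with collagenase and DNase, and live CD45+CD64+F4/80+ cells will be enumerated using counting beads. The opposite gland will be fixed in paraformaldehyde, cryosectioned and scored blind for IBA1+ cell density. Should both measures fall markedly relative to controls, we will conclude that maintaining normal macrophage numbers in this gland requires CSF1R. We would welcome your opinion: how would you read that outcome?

An apparent loss of macrophages could arise if treatment merely made them harder to detect. AFS98 can interfere with CD115 staining, but your gate does not use CD115. Altered digestion or reduced F4/80 or CD64 staining could lower the flow count, yet would not explain a matching loss of IBA1+ cells in undigested tissue. Counting beads avoid the ambiguity of percentages, perfusion limits blood contamination, and gland weight helps distinguish cell loss from dilution by swelling. Balancing for sex also covers this gland's marked dimorphism.

Reduced monocyte supply is another possibility. However, resident gland macrophages generally turn over too slowly for interrupted recruitment alone to cause a marked fall by day five. Your conclusion also concerns maintenance of population size, so it holds whether CSF1R supports survival, proliferation or replenishment. Treating adults avoids confusion with a developmental requirement.

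The alternative that both measurements would miss is destruction of antibody-coated cells through Fc receptors or complement, since an isotype control does not coat macrophages. The design cannot formally exclude this. However, AFS98 blocks ligand binding, rat IgG2a is a relatively weak depleting isotype in mice compared with rat IgG2b, and withdrawal of this survival signal can readily remove macrophages within days. I therefore consider direct killing unlikely to be the main cause, and not enough of a risk to require another arm. Incomplete blockade would chiefly complicate a negative result.

I would go ahead as planned and read a marked fall in both measures as good evidence that normal macrophage numbers in the adult submandibular gland depend on continuing CSF1R signalling. I am fairly confident in that reading, which leaves open the ligand responsible and whether all subsets are equally dependent.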